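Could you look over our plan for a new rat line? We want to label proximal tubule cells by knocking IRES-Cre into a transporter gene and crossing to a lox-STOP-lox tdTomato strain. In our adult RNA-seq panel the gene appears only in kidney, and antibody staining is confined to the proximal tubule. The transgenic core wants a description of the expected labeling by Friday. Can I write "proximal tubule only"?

Hold that description until you have looked at embryos. Recombination is inherited by every daughter cell, so a brief early burst of Cre could turn the whole rat red. Mouse Tnfrsf17 (BCMA) behaves this way. It is confined to antibody-secreting cells in adults, even by direct reporter, yet its constitutive Cre labels the entire animal, apparently through transcription at the 4- to 8-cell stage.

1. Look up your transporter separately in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implanting and early post-implantation embryos. Where rat data are missing, treat mouse data as a hint and record the gap.
2. If any stage shows transcripts, write that widespread or mosaic labeling is possible, and consider CreERT2 induced in adults, with uninduced controls. Nobody has established how much transcript is enough to cause recombination.
3. Whatever you find, compare kidney, blood and liver from the first reporter litter with those of Cre-negative littermates before expanding the colony.

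For Friday, write "proximal tubule intended, pending embryonic expression review and a reporter cross."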